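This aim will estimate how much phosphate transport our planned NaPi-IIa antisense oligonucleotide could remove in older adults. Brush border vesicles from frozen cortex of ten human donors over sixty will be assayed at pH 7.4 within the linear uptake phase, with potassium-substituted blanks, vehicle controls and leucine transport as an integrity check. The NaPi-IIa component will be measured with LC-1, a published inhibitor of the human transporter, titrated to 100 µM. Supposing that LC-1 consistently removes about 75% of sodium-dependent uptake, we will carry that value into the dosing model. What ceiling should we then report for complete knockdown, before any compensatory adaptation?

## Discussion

The 75% transfers to your model only if the uptake LC-1 removes is the uptake NaPi-IIa carries. Potassium blanks account for sodium-independent uptake and binding, linear sampling protects the rate estimate, and vehicle controls cover the solvent. Preserved leucine transport, if measured with the drug present, would also argue against leaky vesicles or a collapsed sodium gradient. Freezing could lower absolute activity, but is a smaller concern for a fraction measured within each preparation.

None of those controls distinguishes one sodium-phosphate transporter from another. The brush border also carries the closely related NaPi-IIc, along with PiT-2. At pH 7.4 I would expect the PiT contribution to be modest, but NaPi-IIc works well. Activity against human NaPi-IIa does not establish selectivity, particularly at 100 µM, and I cannot vouch that LC-1 spares NaPi-IIc there. Inhibition of both could give a smooth plateau and excellent agreement across ten donors.

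Would that matter much? In mice NaPi-IIa dominates, which makes 75% look reassuring. In humans, however, losing NaPi-IIc causes phosphate wasting that can persist through adulthood, whereas several features of NaPi-IIa deficiency often ease after infancy. NaPi-IIc could therefore carry a substantial share in your older donors, and a sequence-specific oligonucleotide would leave that share intact. Incomplete inhibition could bias the estimate the other way, but at such a high concentration I find cross-inhibition more plausible.

I would report 75% as LC-1-sensitive uptake and at most a provisional upper bound. With moderate confidence, I expect complete knockdown to remove less, possibly much less, and these data cannot supply the number. Before fixing a ceiling, titrate LC-1 against human NaPi-IIa, NaPi-IIc and PiT-2 expressed separately under matching conditions. Then use the vesicle inhibition at a concentration that blocks only NaPi-IIa, switching to a demonstrably selective inhibitor if no such window exists.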